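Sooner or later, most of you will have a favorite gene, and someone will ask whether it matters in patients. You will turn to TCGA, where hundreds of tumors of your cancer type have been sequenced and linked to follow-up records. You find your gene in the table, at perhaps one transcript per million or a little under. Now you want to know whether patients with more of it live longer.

Your instinct will be to fit one model and go home. But think about how few reads stand behind that number. Change the annotation, or the rule for ambiguous reads, and patients can trade places. Two respectable quantifications of the same people may correlate at just 0.4 or so, and your survival conclusion can change with them, in either direction.

So get two. Xena carries current STAR and legacy RSEM values, both already logged. Check their origins, because two websites may be serving you one quantification. Commit to a primary source before you look at survival, and keep only patients whose primary tumors appear in both.

Now measure agreement with Spearman, Pearson, and the fraction landing on the same side of the median. A coin toss gets you half. Then, for each source, subtract its mean and divide by its standard deviation, and fit the same Cox model with the same people and covariates. Show me the agreement and both hazard ratios with intervals. If the stories differ, keep your primary and say the finding is sensitive to processing.

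The evidence here is narrow and gives no firm TPM cutoff, which is why you check your own gene.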